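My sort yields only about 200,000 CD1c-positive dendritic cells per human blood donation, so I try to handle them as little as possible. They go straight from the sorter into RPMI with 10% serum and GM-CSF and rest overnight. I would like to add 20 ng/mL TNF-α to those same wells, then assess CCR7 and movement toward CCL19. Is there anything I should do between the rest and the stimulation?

No, you can add the TNF-α directly. Washing at that point is important for monocyte-derived cells grown in IL-4, because even traces of it hinder the CCR7 response to TNF-α. Yours came directly from blood and have been given only GM-CSF, so there is no added IL-4 to remove, and extra spins would waste scarce cells. Keep one well without TNF-α for comparison, check viability at harvest and stain for CCR7 as planned. In the migration assay, deduct each condition's medium-only count from its CCL19 count.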